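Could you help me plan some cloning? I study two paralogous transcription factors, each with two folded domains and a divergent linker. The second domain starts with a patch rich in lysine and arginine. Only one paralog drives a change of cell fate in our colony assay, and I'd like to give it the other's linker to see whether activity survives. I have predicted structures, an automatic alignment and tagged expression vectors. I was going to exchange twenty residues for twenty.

Mark the whole basic patch in each paralog separately, and keep your cuts outside it. Include the full run of lysines and arginines, even where it starts ahead of the annotated domain.

If the donor's patch is longer, your twenty residues may include its first one. You would then be altering a DNA-binding element's surroundings along with the linker, and a linker that merely contributes could appear indispensable. Software can misplace that residue too, so check its alignment by hand. With the patches marked, proceed as follows.

1. Anchor the patches to each other at their beginnings and their ends. Absorb any difference with a gap inside the shorter patch.
2. Superimpose your structures to locate the flanking domains. Begin donor sequence after the last residue that is structurally equivalent in the upstream pair.
3. Finish donor sequence on the residue preceding its patch, and continue from the first residue of the recipient's patch. Do not pad or trim to get back to twenty.
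4. Translate the assembled gene and inspect each junction. The patch should be identical to the recipient's in sequence, length and charge, with no donor residue lengthening it.
5. Where credible alignments assign a residue differently, clone one construct that keeps it and one that omits it. Consider a third with an uncharged substitute, which retains the spacing while removing the charge.
6. Run all constructs with wild type in the same colony assay, using your tag to match expression. Attribute to the linker only as much loss as remains across the variants.
7. If your answer disagrees with a published swap, compare exact junctions before seeking a biological explanation.

Support for this comes from only one pair of mouse reprogramming factors, and whether charge or spacing is responsible is unknown. Your variants will show whether your proteins are sensitive. If the patches prove equally long with clear edges, your original approach should serve.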